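An interaction rebuilt from its minimum parts may lack a helper that the natural version relies on. Some membrane proteins capture a partner from a neighbouring cell only when that partner is also present in their own membrane. Mixing cells that each make just one protein then gives a repeatable negative. The omitted component looks redundant but is required.

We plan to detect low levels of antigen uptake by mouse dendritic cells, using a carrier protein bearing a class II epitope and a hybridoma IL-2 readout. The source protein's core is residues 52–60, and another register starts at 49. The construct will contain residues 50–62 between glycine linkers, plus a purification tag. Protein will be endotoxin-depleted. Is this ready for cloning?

This design also transfers the recognised part without its usual company, which tends to reduce activity wherever neighbours assist binding. The core is the obvious participant, and residues 48 and 49 are the possible helpers. Weak IL-2 could therefore be misread as poor uptake. Unlike a separate membrane partner, these helpers must be encoded within the insert.

Native P-4 and P-3, counted backwards from the core, can contribute severalfold to peptide potency, probably by strengthening MHC binding. Glycines compensate only partly, and a truncation penalty of about twofold can persist inside a carrier. Evidence is limited, but revise the construct.

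1. Encode native residues 48–62, with the linkers outside them.
2. Retain the competing anchor at 49, since excluding it can lose more activity than competition does.
3. Leave the core unchanged.
4. Adopt a shorter insert only if repeated titrations in the same carrier preserve both EC50 and maximum.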